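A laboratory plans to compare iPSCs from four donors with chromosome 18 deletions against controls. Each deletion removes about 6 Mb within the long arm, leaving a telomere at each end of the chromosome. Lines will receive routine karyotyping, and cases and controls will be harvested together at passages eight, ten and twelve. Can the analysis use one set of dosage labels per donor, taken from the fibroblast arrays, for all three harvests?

Model answer: Harvest date might seem to confound the comparison, but cases and controls are collected together.

The more relevant question is whether an abnormal chromosome keeps its contents through reprogramming and culture. If it were a ring, that could not be assumed. Rings in iPSCs can lose or gain large segments despite reassuring banding, probably because sister exchanges within a circle yield interlocked or two-centromere products. Each harvest would then need its own copy-number measurement.

That process requires a circle. These chromosomes have two ends, each capped by a telomere, so they carry ordinary interstitial deletions, and their sister chromatids separate normally after an exchange.

The laboratory can use one set of labels per donor. It should label genes inside the deletion as one-copy and the flanking genes as two-copy, and treat the three harvests as repeated measurements, with donor as the biological replicate.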